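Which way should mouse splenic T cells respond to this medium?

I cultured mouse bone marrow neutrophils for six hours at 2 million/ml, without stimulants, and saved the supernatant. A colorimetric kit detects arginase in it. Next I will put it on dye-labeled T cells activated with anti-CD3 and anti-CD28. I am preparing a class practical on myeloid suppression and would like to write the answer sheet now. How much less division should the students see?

A supernatant contains whatever the cells released and lacks whatever was consumed before harvest, and those changes run at different speeds. Human neutrophils release a small T cell stimulant within minutes, but their arginase takes roughly two to three days of conditioning to make the medium suppressive. Harvests from the first day can boost division severalfold without any inhibitor. Your kit measures enzyme capacity under ideal conditions, so it cannot tell you the direction.

The human evidence is limited and may not transfer to mice, but I would not promise suppression at six hours. Rehearse it first:

1. Harvest at 30 minutes and 24, 48 and 72 hours, covering 0.25 to 5 million neutrophils/ml. Test your existing batch too.
2. Condition parallel wells with 1 mM nor-NOHA throughout, and include inhibitor-only and arginine-free controls.
3. Measure the arginine left at harvest.
4. Compare dye dilution with the same mouse's activated T cells in unconditioned medium.

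Give the class a harvest that reduces division and is rescued by 500 to 1,000 µM arginine.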